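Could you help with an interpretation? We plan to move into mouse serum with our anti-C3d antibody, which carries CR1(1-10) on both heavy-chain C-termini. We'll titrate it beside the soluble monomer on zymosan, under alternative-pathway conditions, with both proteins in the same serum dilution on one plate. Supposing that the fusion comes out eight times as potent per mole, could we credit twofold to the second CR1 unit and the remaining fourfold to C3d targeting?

Unequal serum strength is the usual worry with such ratios, but your shared dilution rules it out. I would question the subtraction, which values two joined units as if they worked independently. Where targets sit close together, one unit's binding can hold its partner beside the next target, so the pair may achieve far more than two free copies. Any such surplus gets credited to whatever else the experimenter happened to add.

Your joined units are the CR1 fragments, the crowded targets are C3b molecules on zymosan, and the other addition is C3d recognition. You could therefore claim a fourfold targeting benefit where there is little or none.

In human serum, this kind of fusion is about 6 to 12 times as potent as the monomer in the alternative pathway, probably through bivalent binding to C3b, yet only about twice as potent in the classical pathway. For mouse serum that is a suspicion, so establish each pathway's ratio afresh, dividing the monomer's IC50 by the fusion's in moles of intact protein. Include an untargeted bivalent Fc fusion and a targeted fusion with a single CR1 unit. If pairing explains the gain, the first should keep most of it and the second should lose it. Check that the parent antibody alone doesn't inhibit, and measure binding to mouse C3d separately before making any claim about targeting.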